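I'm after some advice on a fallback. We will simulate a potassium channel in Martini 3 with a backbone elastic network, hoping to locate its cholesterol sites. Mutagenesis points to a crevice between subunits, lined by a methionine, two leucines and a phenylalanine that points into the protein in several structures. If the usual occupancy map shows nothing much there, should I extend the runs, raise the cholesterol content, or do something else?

Both of those options assume that the crevice keeps its shape, yet your restraints act on one set of particles and binding depends on another. Wherever that is so, the free set can adopt a false arrangement that goes unnoticed, because the restrained set still matches the reference. Extra sampling won't cure an arrangement that the model prefers.

The phenylalanine is the piece I'd watch. If it turned outward and covered the entrance, occupancy should fall, and you might decide that the mutations act indirectly. In Martini 2.2 with ElNeDyn, a core-facing tyrosine can flip and considerably change cholesterol binding on monoamine transporters. That doesn't establish a problem in Martini 3 or in channels, so treat it as something to test.

Start by checking the crevice's side chains against the atomistic structure, in every subunit. Use the distance from each bulky residue's outermost bead to a core backbone bead to separate native from flipped frames, and compare their occupancies. If the crevice stays intact, low binding may be real. If a flip changes occupancy or dominates the run, see whether atomistic simulations keep that residue inward. If they do, rerun from the inward orientation, with an internal restraint on that residue throughout production.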